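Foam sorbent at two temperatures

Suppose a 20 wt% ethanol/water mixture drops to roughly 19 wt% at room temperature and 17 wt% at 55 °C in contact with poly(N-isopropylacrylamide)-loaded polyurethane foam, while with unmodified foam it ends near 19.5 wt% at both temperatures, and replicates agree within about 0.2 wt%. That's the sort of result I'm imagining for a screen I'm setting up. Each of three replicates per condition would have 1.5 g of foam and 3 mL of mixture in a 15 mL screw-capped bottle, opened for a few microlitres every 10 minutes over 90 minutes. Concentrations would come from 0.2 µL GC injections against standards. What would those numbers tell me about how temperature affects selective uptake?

Repeatedly opening a warm bottle could lower the ethanol concentration without any sorption, so I would size that first. At 55 °C, your headspace holds roughly 2 mg of ethanol. Venting it completely nine times would lose about 20 mg of the 580 mg present, or roughly 0.5 wt%. That is well short of your 2 wt% temperature effect, and the unmodified foam, handled identically, shows no extra loss when warm.

Water released by the polymer on heating could also dilute the liquid. However, going from 19 to 17 wt% would take about 0.35 g of additional water, far more than dried foam would bring in. This matters only if you load it pre-swollen.

Starting from dry foam, your numbers would therefore show that the loaded foam takes up ethanol preferentially, and substantially more so at 55 °C. With about 2.9 g of liquid, the apparent ethanol excess is roughly 20 mg per gram of foam at room temperature and 60 mg/g warm, against 10 mg/g for unmodified foam at either temperature. The warm effect is well beyond your scatter, while the room-temperature advantage over plain foam is modest. If the time courses level off, you can treat these as equilibrium values. They measure ethanol taken up in excess of the bulk composition, so a separation factor would also require the total amount of liquid absorbed into the polymer.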